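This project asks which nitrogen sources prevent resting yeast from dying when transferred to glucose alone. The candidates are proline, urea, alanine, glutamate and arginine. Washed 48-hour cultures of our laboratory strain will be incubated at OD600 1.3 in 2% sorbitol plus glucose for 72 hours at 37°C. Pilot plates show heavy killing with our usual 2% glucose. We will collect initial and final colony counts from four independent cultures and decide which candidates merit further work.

The primary analysis will use the lowest glucose concentration that kills fully, because 2% (110 mM) can conceal roughly thousandfold rescue while killing untreated cells no further. Support for this comes from a single background, so we will first test our strain at 0, 2, 4, 6, 8, 10, 20 and 110 mM. We expect a plateau near 10 mM and will verify that counts there exceed the detection limit.

Candidates will be tested at the selected dose, at 110 mM and without glucose. Each will be supplied at 1, 10 and 110 mM, except arginine, which can inhibit growth and will stay within 1–10 mM. Toxicity without glucose will not disqualify a candidate.

Survival is final CFU divided by initial CFU, and protection is log10(treated survival / untreated survival). We will report protection at each glucose dose and its difference between doses, with 95% confidence intervals.

Low-dose supernatants must retain glucose. Hits will undergo reactive oxygen and propidium iodide staining after one hour. Candidates effective only in low glucose will advance as dose-dependent protectors.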